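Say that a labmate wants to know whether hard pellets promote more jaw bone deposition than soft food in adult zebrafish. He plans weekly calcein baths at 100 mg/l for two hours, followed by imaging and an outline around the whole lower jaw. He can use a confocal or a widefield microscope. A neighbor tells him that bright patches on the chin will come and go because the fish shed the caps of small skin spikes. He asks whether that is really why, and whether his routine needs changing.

Review: Shedding is the probable explanation, but it has not been directly tied to the changes in staining. The spikes are breeding tubercles, and their keratinized caps do take up calcein and do come off in sheets. In adults, a disc or row can go dark from one day to the next and become stainable again after 7–14 days. Whatever drives that cycle, his outline includes it, so he could record gains and losses that have nothing to do with chewing. Subtracting a baseline or prestaining image cannot correct a signal that switches unpredictably.

He should begin by staining a few study-age fish from each diet and imaging them from below and sideways at his bone settings. If superficial discs or rows glow, he should compare values with and without them, and exclude them if the difference matters. If none glow, he should restain two weeks later, and he can skip masking for that age and protocol after a second negative result. If he cannot run the check, he should exclude them. He should also log spawning dates, since shedding is particularly expected afterward.

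The first thing to try is separation by depth on the confocal. He should collect stacks from the skin surface into the bone at fixed settings, set the boundary in each stack using orthogonal views, and mask the epidermis before any projection. His readout is then the mean intensity of a landmark-defined bone region minus background.

If he ends up with only the widefield microscope, he can try exclusion by position. He should map tubercles in reflected light as well as fluorescence, including shallow, freshly shed ones. Every area they occupy at any session is left out, with a margin for glow, and background regions stay outside it too. He should then compare the diets in one anatomical region that is clear in both groups throughout.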